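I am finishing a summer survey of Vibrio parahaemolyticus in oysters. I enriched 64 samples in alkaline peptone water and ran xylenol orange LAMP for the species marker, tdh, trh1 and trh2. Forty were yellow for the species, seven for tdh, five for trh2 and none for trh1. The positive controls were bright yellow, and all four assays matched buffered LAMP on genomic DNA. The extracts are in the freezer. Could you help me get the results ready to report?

Thaw the 40 species-positive extracts first, and retest every colour-negative toxin gene by qPCR or buffered LAMP. A weak reaction can make DNA without pushing the pH below 6.7, where the dye turns yellow. This can affect a single primer set in seafood extracts while genomic DNA controls look excellent, so your trh1 zero is still uncertain.

Then establish which assays you can trust in oysters:

1. Add strains covering all four targets to target-free homogenate, in replicate tenfold steps from 1 to 10,000 CFU per portion. Process these like your survey samples.
2. For each gene, find the lowest inoculum detected by colour, by a gel of the same tubes, and by the reference assay. Open tubes in a separate room. A ladder without yellow shows a readout failure.
3. Continue confirming negatives only where colour falls behind.

The gap can reach a hundredfold or more, but evidence for that is narrow, so measure your own. Report any negative you cannot retest as "not detected by colour, unconfirmed".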